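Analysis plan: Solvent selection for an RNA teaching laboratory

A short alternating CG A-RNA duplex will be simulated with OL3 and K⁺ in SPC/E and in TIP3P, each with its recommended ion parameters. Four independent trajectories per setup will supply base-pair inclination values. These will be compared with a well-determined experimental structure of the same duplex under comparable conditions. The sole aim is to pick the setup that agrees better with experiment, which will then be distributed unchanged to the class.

The two setups will be compared directly, each as a complete package. Changing water and ion parameters together is a problem when a structural gap is to be explained, because much of the higher inclination of this duplex in the SPC/E setup comes from its ions. A claim about hydration would therefore call for runs with the ion sets exchanged. Here the only question is which package fits experiment better, and the answer is the same whichever component produces the fit. No mixed combinations are needed.

For each trajectory, we will discard equilibration and average inclination after excluding two base pairs at each end. The experimental value will be calculated over the same pairs with the same software and helical definitions. We will tabulate each setup's deviation from that value alongside its replicate spread and the experimental uncertainty, labelling results by both water model and ion set.

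If one setup is closer by more than those uncertainties, the class will receive it. If they cannot be distinguished, the class will receive whichever runs faster.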